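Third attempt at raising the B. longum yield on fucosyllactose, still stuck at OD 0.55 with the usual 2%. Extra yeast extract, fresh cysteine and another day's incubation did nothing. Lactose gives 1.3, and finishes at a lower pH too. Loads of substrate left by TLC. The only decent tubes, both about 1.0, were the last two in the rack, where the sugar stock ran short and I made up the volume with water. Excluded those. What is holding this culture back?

Most likely 2% fucosyllactose is too much for this strain, since yield can peak and then fall as the dose rises. Put those two excluded tubes back in the analysis, marked as an unknown lower dose, because they got less stock and grew nearly twice as well. Leftover substrate and the lower pH on lactose argue against starvation or a simple final pH limit.

Try 0.6 to 0.8% first. The optimum may differ between strains, and the reason for the decline is uncertain:

1. The sugar concentration itself may be inhibitory, or higher than you intended. Recheck the calculation.
2. The stock may carry an inhibitor, such as residual acid, solvent or salt. Compare the starting pH with your lactose medium, then make a fresh, pH-matched, filter-sterilised stock, preferably from another lot.
3. The stock may bring in oxygen, though this only fits if your water was better reduced. Reducing the complete medium overnight fixes that.

To find the peak and separate these, run 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% fucosyllactose in triplicate, alone and with 1% lactose, alongside no-sugar, 1% and 3% lactose controls. Follow growth for 72 hours, as the first plateau may not be final. Keep the volumes equal and randomise the rack, since both good tubes were at the end.

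If the old stock suppresses growth on lactose but a new lot doesn't, blame an impurity. If both do, suspect the concentration, with poor growth on 3% lactose pointing to osmotic stress. With or without another lot, confirm the best dose in an independent run, then use it and report it alongside your 2% result.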